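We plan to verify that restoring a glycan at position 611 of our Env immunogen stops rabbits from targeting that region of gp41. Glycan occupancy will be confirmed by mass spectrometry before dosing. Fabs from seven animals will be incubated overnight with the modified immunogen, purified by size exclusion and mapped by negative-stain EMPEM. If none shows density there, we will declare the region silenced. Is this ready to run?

Incomplete glycosylation is what most reviewers would query, and your mass spectrometry takes care of it. The weaker point is that success is defined as seeing nothing in a single view of a complex sample. A response that has merely become minor can look just like one that has gone, probably because stronger responses swamp it.

Here, antibodies elsewhere on the immunogen could dominate all seven maps while some around 611 persist. The error would flatter your design, and you would call the region silent too soon.

Add a second probe before you start. Antibodies to gp41-glycan sites are among those that can escape detection on the matched trimer yet appear on a heterologous one. Choose a stable, native-like trimer from the same clade that conserves the region, including the glycan, and binds your sera. Give each probe its own tube for each rabbit, with 15 µg trimer and 0.5–1 mg Fab, and gather similar particle counts. Density on either means that the region is still targeted. If both are blank, follow up with epitope-mutant binding assays, and report the response as undetected with those two probes.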